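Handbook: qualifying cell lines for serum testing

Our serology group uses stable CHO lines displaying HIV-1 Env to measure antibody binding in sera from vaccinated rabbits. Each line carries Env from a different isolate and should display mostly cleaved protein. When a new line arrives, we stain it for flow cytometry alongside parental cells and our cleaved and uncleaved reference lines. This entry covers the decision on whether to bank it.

1. Establish expression with both 2G12 and PGT121, because either epitope may be missing. Do not use VRC01 for this. A shielded CD4 binding site can make a good line look nearly empty and flatten its VRC01/F105 ratio, even if VRC01 neutralizes that isolate.
2. Titrate PGT151, which favors cleaved trimers, and F105, b6 and 39F, which reveal uncleaved or open Env.
3. Subtract parental fluorescence from every reading, then divide each by the expression marker's value. Keep the scores separate so that two weak signals cannot pass for a meaningful ratio.
4. Set limits from the reference lines using that same marker, since no universal cutoffs exist.
5. Provisionally accept lines with strong PGT151 and weak non-neutralizing scores, even if VRC01 barely stains. Reject strong non-neutralizing binders. Hold expressing lines that bind neither, because they may simply lack the epitopes.
6. Before banking, immunoprecipitate plasma membrane Env with a cleavage-independent antibody and look for gp120 with little gp160 beside the uncleaved reference. This check matters because the staining rule rests on very few Envs.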